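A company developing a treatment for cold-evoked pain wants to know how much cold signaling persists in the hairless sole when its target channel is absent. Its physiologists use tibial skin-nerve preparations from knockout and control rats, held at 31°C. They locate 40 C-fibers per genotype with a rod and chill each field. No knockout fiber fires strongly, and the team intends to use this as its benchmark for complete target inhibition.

Question 1. Does the sample show that strong cold responses are gone?

It does not. A class never seen in 40 units could still represent about 3/40, or 7.5%, of fibers. Being mechanosensitive does not guarantee being sampled, so the benchmark may understate what persists.

Question 2. What should the physiologists add?

They should hunt separately with ice in both genotypes. With rapid flow at 33–35°C, which exposes thresholds that 31°C may obscure, they float a 1 cm³ cube in forceps just above the corium while recording each fine filament. An immediate burst marks a field to enclose, confirm as one unit, rewarm, cool to about 7°C across 60 seconds and probe mechanically. They should try at least 100 knockout filaments and search controls comparably.

Question 3. How should the two samples be reported?

Only rod-found units give the percentage of responders, because ice picks out vigorous fibers. The ice search gives positive filaments per filament tested. Firing measures should be plotted separately, from matching baselines. Rare hits provide thin evidence, so any proposed transducer needs testing with an antagonist.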